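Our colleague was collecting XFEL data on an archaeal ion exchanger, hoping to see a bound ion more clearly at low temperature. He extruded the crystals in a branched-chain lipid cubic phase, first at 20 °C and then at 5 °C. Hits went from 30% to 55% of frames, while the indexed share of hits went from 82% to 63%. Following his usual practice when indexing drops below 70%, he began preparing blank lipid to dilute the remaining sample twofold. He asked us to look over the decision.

He should hold off, because dilution would probably cost him indexed frames. His warm yield was 0.30 × 0.82, or 25% of shots, and his cold yield was 0.55 × 0.63, or 35%.

The likely cause is a thicker target. Cooling can stiffen a cubic phase so that it leaves the same nozzle wider and heaps up under the pulses rather than detaching. More shots meet a crystal, and more meet several. This account rests on sparse evidence, so he should test it as follows.

First, he should verify that his mixture remains cubic at 5 °C. Sharp wide-angle rings would reveal ice or crystallized lipid and rule out this reasoning. A diffuse band near 4.6 Å indicates fluid chains, although it does not identify the phase.

Second, he should record the stream during X-ray exposure and average several dozen widths at each temperature. Footage without the beam misses much of the swelling. The cold mean divided by the warm mean is r.

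Third, he should calculate the warm crystal count per shot, −ln(1 − 0.30) = 0.36, and estimate cold hits as 1 − exp(−0.36r). A ratio near 2 would give about 51%, close enough for so rough a model.

Fourth, he should compare indexing with the single-crystal fraction, −(1 − H)ln(1 − H)/H, where H is the hit fraction. This gives 83% warm and 65% cold. His values are close to both, leaving little to blame on damage or false hits.

Fifth, he should examine the failed images for superimposed lattices, run multi-lattice indexing, and merge equally sized warm and cold subsets to see whether the extra lipid harms quality.

Finally, he should schedule the remaining time using the 35% yield. Single-crystal output peaks near 63% hits, which he has not reached. Halving the concentration would bring it down to roughly 27%.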